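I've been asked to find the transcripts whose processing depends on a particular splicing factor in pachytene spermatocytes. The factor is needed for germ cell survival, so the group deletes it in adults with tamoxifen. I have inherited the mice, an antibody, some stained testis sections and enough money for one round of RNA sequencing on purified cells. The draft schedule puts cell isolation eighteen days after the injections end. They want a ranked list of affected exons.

My exon list depends on which cells are alive at isolation. Spermatocytes can lose the factor within days, without dividing, and then die unreplaced. By day 18 I could be sequencing mostly unrecombined survivors and concluding that splicing is fine.

Before ordering libraries, I'll section testes on alternate days from the last injection through day 8. I'll record pachytene cells per tubule and the share lacking the factor. We'll sequence from the earliest point with mostly negative cells and numbers resembling tamoxifen-treated controls, and I'll check depletion in each donor.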